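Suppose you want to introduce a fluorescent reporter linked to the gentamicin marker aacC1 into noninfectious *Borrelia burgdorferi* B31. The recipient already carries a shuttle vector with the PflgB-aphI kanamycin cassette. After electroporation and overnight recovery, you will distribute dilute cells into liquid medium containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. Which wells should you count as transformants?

A well grows whenever it contains cells that withstand the dose. Growth therefore identifies transformants only when the dose stops the parent. B31 with this cassette can grow at 40 µg/mL, needing about 80 to stop it, probably because of the cassette. B31 with aacC1 grows even at 640. The dose belongs between those limits, so first titrate your parent in twofold steps from 10 to 320 µg/mL under your selection conditions. If it grows at 40, try an inhibitory dose of at least 80 alongside a no-DNA control, and count only PCR-confirmed wells.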